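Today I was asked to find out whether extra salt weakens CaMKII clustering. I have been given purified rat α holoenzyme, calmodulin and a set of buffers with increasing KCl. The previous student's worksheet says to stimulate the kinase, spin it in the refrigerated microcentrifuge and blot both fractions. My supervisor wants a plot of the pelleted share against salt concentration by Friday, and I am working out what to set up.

A pellet reports only those clusters that sediment fast enough at the chosen force. That becomes a problem with CaMKIIβ, whose apparently smaller or looser clusters need 100,000 × g. My tube holds α alone, and its induced clusters come down at 16,000 × g, so I can follow the worksheet.

I will first remove old aggregates from the stock (100,000 × g, 45 min, 4 °C). My reference reaction will be 0.5 µM kinase in low-salt pH 6.4 buffer with 1 mM ADP, 10 mM MgCl2, 2 mM CaCl2 and 1 µM calmodulin. The others will differ only in KCl. Each salt level also needs an unstimulated partner at pH 7.4, with EGTA and no calcium, calmodulin or ADP, in case salt shifts the background.

After 5 min at room temperature, I will give equal volumes 30 min at 16,000 × g and 4 °C. Then I will divide each pellet signal by the sum of pellet and supernatant. Friday's plot will show the stimulated and unstimulated fractions against KCl, with their ratios underneath.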